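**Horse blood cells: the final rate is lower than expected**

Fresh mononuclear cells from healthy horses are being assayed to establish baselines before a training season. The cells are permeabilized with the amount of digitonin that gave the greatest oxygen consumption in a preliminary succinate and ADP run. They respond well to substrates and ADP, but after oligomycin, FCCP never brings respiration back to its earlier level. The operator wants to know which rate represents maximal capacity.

Traces like this arise when something added during the run inhibits electron transfer. True uncoupled capacity (E) cannot be less than the ADP-stimulated rate (P) that the same chain just sustained. Digitonin is a leading suspect. In human PBMCs, its titration curve has two phases, and the dose at the top is high enough to impair E. Still higher doses impair P too.

**Remedy**

1. Exclude the other inhibitors. Drop oligomycin or cap it at 50 nM, and use smaller FCCP increments to avoid passing the optimum.
2. Prepare healthy cells at no less than 5 million/mL in 2 mL. Keep the time since collection constant and within 24 hours, as waiting makes cells more vulnerable to digitonin.
3. Assign each chamber one dose below the old maximum, for instance 2, 3, 4, 5 or 6 µg per million cells. A titration without ADP can narrow the range, but its answer still needs testing.
4. Incubate for about 15 minutes with digitonin, pyruvate and malate. Supply ADP, glutamate and succinate to measure P, then step up FCCP to measure E.
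5. Add rotenone and antimycin A, and deduct what remains from both values.
6. Compare the complete runs, which is the decisive step. Select the dose with E/P closest to 1 among those that preserve high rates. A low P with a high E suggests underdosing, because FCCP enters cells that ADP cannot. Two reduced rates mean overdosing, even when they match.
7. In subsequent work, flag E/P or P/E under 0.8, disclose any discarded runs and recheck each new lot.

**Caution**

These doses and the expected equality come from human cells in one laboratory, and the mechanism of inhibition is unknown. Check several healthy horses. If P holds steady below E over adjacent doses, phosphorylation may really be limiting, and you should not add detergent to close the gap.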